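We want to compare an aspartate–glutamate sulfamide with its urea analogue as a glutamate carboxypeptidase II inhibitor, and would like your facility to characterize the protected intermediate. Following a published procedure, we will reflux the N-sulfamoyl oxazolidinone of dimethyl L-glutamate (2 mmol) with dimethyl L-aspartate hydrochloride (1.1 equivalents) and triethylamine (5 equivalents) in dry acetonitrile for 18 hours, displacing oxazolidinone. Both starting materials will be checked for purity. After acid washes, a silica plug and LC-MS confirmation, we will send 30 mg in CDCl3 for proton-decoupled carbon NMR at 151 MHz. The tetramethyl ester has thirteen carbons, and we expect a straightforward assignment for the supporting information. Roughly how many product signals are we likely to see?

I count four ester carbonyls, four methoxy carbons, two alpha carbons and three methylenes. The two halves differ, so one stereoisomer gives thirteen signals, barring overlap. At about 398 g/mol, 30 mg in 0.6 mL is roughly 0.13 M, so sensitivity won't cost me any.

What else could the material become? Cyclization with methanol loss, or exchange to symmetrical sulfamides, would change the mass and show by LC-MS. Acid washes and silica should remove amines and most oxazolidinone. Rotation about sulfamide S–N bonds should be fast at room temperature, so I don't expect rotamer doubling.

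That leaves changes that preserve mass. Both stereocenters sit beside esters and spend 18 hours near 82 °C with about four equivalents of free triethylamine. Aspartate is particularly prone to racemization. Displacement can also proceed by elimination to a transient N-sulfonylamine, whose strongly electron-withdrawing N=SO2 group should acidify the glutamate alpha proton. Inversion at either center gives a diastereomer of the intended product.

Would anything catch it? Starting-material checks come before the heating. Diastereomers would survive the washes together, probably pass through a plug together, and have identical masses, possibly within one LC peak. A published procedure doesn't by itself establish stereochemical retention. I can't predict the extent of epimerization, but I can't dismiss it either.

In the tube, the L,L/D,D pair would give one set of thirteen lines and the L,D/D,L pair another. At 151 MHz, differences of a few hundredths of a ppm can resolve, although some methoxy lines may coincide. This matters because a mixture would also confound the urea comparison.

I would plan for roughly 20 to 26 product signals, as close and possibly unequal pairs, with thirteen only if configuration survives well. If pairs appear, I would confirm and separate the diastereomers by HPLC before deprotection.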